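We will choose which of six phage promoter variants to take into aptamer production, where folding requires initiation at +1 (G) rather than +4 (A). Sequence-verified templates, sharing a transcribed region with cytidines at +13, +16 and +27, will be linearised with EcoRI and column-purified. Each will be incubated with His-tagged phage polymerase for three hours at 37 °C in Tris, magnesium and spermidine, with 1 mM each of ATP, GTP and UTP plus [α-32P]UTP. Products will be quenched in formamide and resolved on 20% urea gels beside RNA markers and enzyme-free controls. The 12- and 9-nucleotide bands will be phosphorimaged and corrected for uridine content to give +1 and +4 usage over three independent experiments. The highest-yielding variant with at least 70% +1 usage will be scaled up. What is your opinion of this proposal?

Omitting CTP should halt the polymerase after +12, giving a 12-nucleotide RNA from +1 and a 9-nucleotide RNA from +4. The comparison works only if each length identifies a single starting position.

Several possible problems are minor. EcoRI leaves a 5′ overhang, avoiding the spurious end initiation associated with 3′ overhangs. A 20% urea gel readily separates these lengths, and correcting for uridine content is appropriate, provided that the bands have been identified correctly.

The halt itself is less secure. Over three hours with the other nucleotides at 1 mM, a stalled polymerase has repeated opportunities to misincorporate at +13 or use trace contaminating CTP. Transcripts that pass this position meet the next block at +16 and end at +15. For a +1 start, that gives 15 nucleotides, which would go unscored. For a +4 start, it gives exactly 12 nucleotides, so the unwanted product would be counted as correct initiation. Markers and enzyme-free controls cannot distinguish the two 12-mers. A 15-nucleotide band would warn of readthrough, but would not show how much of the 12-nucleotide band was affected.

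Error can also run in the opposite direction, because abortive release of a +1 transcript at nine nucleotides mimics a +4 start. There is no reason to expect these errors to cancel. Moreover, yield without CTP depends heavily on how quickly halted complexes release RNA and restart, so it may not predict full-length production. Shortening the incubation could reduce readthrough, but would leave these other ambiguities.

There is therefore a substantial risk of passing a variant that falls below 70% correct initiation. The overlap in lengths is certain if readthrough occurs, although its extent is unknown. Two changes are warranted before selection. Transcribe with all four nucleotides under production conditions, measuring full-length yield, and determine the start sites of that RNA by primer extension against defined +1 and +4 standards. The existing rule of choosing the highest yield above the threshold can then be applied.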